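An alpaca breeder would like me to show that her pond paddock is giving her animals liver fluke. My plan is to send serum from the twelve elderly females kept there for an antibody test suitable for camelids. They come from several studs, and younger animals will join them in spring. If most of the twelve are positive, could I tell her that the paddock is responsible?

Antibodies don't say when an infection began. In some Danish dairy herds, old cows stay positive without evident current transmission, probably because early flukes survive untreated. I need to check that risk in alpacas, since these females could have been infected at their former studs. My plan alone won't support her conclusion.

I'll gather grazing and dosing histories, find untreated seronegative animals before spring grazing, and retest about four weeks after they leave the paddock for winter. I'll name the paddock if they seroconvert with no other exposure.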